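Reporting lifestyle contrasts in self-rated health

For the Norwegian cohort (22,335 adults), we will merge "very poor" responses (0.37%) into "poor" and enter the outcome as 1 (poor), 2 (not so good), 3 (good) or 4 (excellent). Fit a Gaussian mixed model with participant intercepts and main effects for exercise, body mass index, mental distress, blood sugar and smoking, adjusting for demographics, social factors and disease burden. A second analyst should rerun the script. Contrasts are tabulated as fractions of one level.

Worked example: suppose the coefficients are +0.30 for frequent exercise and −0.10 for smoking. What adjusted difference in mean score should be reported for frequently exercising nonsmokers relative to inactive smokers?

Let's put the two profiles side by side, taking inactivity and nonsmoking as the reference categories and holding everything else equal. Our frequently exercising nonsmoker gets +0.30, and our inactive smoker gets −0.10. The intercept and adjustment terms cancel when we subtract, and the participant intercepts average to zero, so we have 0.30 − (−0.10) = 0.40.

We should ask whether scoring ordered answers from 1 to 4 could mislead us, since the steps need not feel equally large. That would matter if we claimed to measure underlying health on an interval scale, but we are reporting a difference in mean score, which the Gaussian model estimates directly. Merging the 0.37% of very poor responses shifts the overall mean by only about 0.004 compared with scoring them one step lower. Even if they were several times more common among inactive smokers, our contrast would move by roughly 0.01 to 0.02.

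We might also wonder whether exercise has a different association in smokers. The model assumes the two add, and an interaction would have to be sizeable relative to these coefficients to make that a poor summary. Nothing here suggests one, and the example asks for the contrast from the model as specified.

So we report an adjusted mean score 0.40 higher, or four tenths of one level, for frequently exercising nonsmokers than for inactive smokers. We describe it as an association and calculate its confidence interval from the two coefficients' variances and their covariance.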